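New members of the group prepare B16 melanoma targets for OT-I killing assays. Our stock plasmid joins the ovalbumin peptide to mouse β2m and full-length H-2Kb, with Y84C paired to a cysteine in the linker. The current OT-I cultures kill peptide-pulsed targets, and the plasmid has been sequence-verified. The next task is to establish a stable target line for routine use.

The usual approach is a disulfide-trapped trimer, whose flaw is that it can go unrecognized when HLA-A2/H-2Kb is combined with mouse β2m. Our heavy chain and β2m are entirely murine, so that concern does not apply.

1. Use the plasmid unchanged, because the trap is established for H-2Kb. Neither human β2m nor H74L is called for.
2. Sort with the peptide-specific antibody 25-D1.16, because total Kb staining also detects endogenous molecules.
3. Compare OT-I killing with an irrelevant-peptide line and pulsed targets, because staining alone does not establish specific recognition.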